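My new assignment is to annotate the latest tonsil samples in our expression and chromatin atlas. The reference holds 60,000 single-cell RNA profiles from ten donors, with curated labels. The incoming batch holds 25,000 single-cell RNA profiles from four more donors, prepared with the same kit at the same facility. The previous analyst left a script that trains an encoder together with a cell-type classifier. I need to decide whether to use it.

Is there any reason to keep labels out of the encoder's training? There would be if I were sending RNA labels to unpaired ATAC nuclei. In that setting an added label loss seldom helps and can do damage, possibly because it organizes the space around expression differences that accessibility doesn't share.

My incoming cells are RNA, though, and were prepared just like the reference. They pass through the same encoder with the same genes, so the distinctions the classifier learns are measured in them too. There is no alignment between modalities to weaken. I'll use the script.

I'll normalize both sets identically, select variable genes from six reference donors, and train on those donors with reconstruction loss + λ × label cross-entropy. Two more donors will set λ and the stopping point. The last two will give me recall for each type. If that looks sound, I'll predict the new batch, inspect marker expression within each assigned type, and review low-confidence cells for doublets or populations the reference lacks.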